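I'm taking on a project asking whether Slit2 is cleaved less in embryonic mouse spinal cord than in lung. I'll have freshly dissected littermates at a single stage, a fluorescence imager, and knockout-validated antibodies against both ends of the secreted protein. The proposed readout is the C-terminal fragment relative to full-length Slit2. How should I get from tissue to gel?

Spurious bands would be most people's concern, but the knockout validation lets me put that aside. What bothers me is comparing the pieces of an extracellular protein after pulling them out of different surroundings. Each piece may be held with a different strength, and a mild extraction favours whichever lets go. If cord holds its C-terminal fragment more firmly than lung does, I'd report less cleavage in cord even if the cutting were identical.

I have only grounds to suspect this in mouse. They come from fly embryos, where labs don't agree and the reason is unknown. Slit's C-terminal fragment is sometimes clear at about 80 kDa without collagenase, and sometimes scarcely detectable until collagenase brings it up at about 40 kDa. Matrix binding is one interpretation. Either way, a missing band alone can't measure cleavage.

I'll therefore begin with a detergent extraction of each tissue and keep every fraction. I'll image whole lanes, covering both fly sizes without assuming that mouse matches either, and probe for the N-terminal fragment as independent evidence of cutting. Beside each lysate will go a hot SDS extract of its pellet. If the C-terminal piece is missing from the lysate, I'll gently dissociate fresh tissue, blot the medium, and compare washed cells with and without collagenase. About 1 mg/mL for 20 minutes at room temperature is a starting point, with a control for the enzyme cutting soluble Slit2 itself. I'll compare ratios only once both forms are recovered and detected comparably in both tissues.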